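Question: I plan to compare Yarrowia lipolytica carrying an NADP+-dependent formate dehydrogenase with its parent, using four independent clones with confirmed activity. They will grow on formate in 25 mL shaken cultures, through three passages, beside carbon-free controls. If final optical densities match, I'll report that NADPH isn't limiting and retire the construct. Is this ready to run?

Best answer: Growth on stored reserves is the familiar trap, and your passages and carbon-free controls deal with it. The weak point is treating "no improvement" as "no need". Supplying something scarce can do harm by a separate route, and if help and harm are similar in size, the shortage seems never to have existed.

Your cells are breathing oxygen while consuming an inhibitor of respiratory complex IV, which generates reactive oxygen species (ROS). A more reduced NADPH pool may worsen that, pulling the engineered cultures back to the parent's density and making your report wrong. The evidence comes from one evolved lineage, and other labs see mixed effects of NADPH on ROS, so check your own clones.

Because the enzyme can cause enough oxidative stress to cancel its advantage, add a protected arm for each strain. Use 10 mg/L butylated hydroxytoluene from a 1,000-fold acetone stock, vortex it in, and give the controls acetone alone. Lower the dose if it inhibits the parent.

Divide the engineered-to-parent biomass ratio with antioxidant by the ratio without it. Masking requires a value above one, and the treated clones must also outgrow the treated parent. Equal improvement in both is only general stress relief. Finally, stain for 30 minutes with 20 µM dichlorofluorescin diacetate and normalize to density. If ROS stays high despite treatment, call the test inconclusive and hold on to the construct.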